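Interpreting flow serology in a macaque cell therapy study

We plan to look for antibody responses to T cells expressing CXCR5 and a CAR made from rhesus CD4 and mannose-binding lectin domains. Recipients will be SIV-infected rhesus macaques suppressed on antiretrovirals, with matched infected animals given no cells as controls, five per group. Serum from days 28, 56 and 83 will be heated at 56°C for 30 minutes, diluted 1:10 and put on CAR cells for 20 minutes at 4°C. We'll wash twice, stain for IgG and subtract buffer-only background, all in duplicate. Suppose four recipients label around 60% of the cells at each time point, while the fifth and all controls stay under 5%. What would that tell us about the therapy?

Subtracting buffer-only background removes autofluorescence and secondary antibody binding, but it doesn't remove anything contributed by serum. That job falls to your untreated animals, which share SIV infection, antiretroviral treatment and serum handling. Their low staining argues against general IgG stickiness or infection-related antibodies explaining the signal.

What might not cancel is each animal's history, since you're comparing different individuals without a pre-infusion sample. Could the recipients already have had IgG that binds these cells? It would have to be strong in four of five recipients yet absent from all five matched controls. If four such animals were distributed by chance among ten, all would land in the treated group only about 2% of the time. Unless the recipients had some distinct earlier exposure, that is a poor explanation. Banked pre-infusion serum would be an easy confirmation.

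The fair reading is that the infusion induced IgG against the cell product in four of five animals, present by day 28 and persisting through day 83. The therapy can therefore be immunogenic despite its rhesus-derived domains, while the fifth animal has no response detectable at this dilution. The 60% is the fraction of cells labelled, possibly reflecting the transduced fraction, so its constancy doesn't imply a constant titre. These antibodies could limit persistence or repeat dosing, but identifying their exact target and showing that they clear or inhibit the cells would take separate experiments.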